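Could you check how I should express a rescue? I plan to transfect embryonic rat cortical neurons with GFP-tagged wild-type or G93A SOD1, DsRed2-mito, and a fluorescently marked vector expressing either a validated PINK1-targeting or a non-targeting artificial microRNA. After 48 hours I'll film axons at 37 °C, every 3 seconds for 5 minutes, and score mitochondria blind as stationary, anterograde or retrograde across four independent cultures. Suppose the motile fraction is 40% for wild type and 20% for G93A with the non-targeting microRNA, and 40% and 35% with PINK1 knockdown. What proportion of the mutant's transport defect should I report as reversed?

The motile fraction is the number of anterograde and retrograde mitochondria divided by all those scored, and even healthy axons have a large stationary pool. The defect is therefore the gap between mutant and wild type, and rescue is the share of that gap that closes.

PINK1 promotes degradation of Miro, which couples mitochondria to their motors, so knocking it down could conceivably raise motility in any neuron. That would make part of the improvement unrelated to the mutant. Your wild-type arm addresses this: it stays at 40% with either microRNA, with plenty of stationary mitochondria still available to move, so there is no general increase to subtract.

With the non-targeting microRNA, the defect is 40 − 20 = 20 percentage points. With PINK1 knockdown, it is 40 − 35 = 5 points. The proportion reversed is (20 − 5)/20, or 75%.

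You could write: "PINK1 knockdown reversed approximately 75% of the G93A-associated deficit in mitochondrial motile fraction, raising it from 20% to 35%, while wild-type motility remained at 40%." Show all four group means with the values for each culture, and treat the four cultures as your independent replicates. The SOD1-by-microRNA interaction is the appropriate statistical test, and the 75% should carry a confidence interval, since a ratio of differences from four cultures can be fairly imprecise.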